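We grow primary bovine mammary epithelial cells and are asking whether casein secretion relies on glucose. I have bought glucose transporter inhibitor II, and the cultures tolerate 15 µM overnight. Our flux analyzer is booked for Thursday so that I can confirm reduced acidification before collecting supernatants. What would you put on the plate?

Run vehicle and doses spanning 1 to 100 µM, and read oxygen consumption too. This compound can reduce T cell respiration before fully blocking glycolysis, so a tolerated dose could exaggerate glucose dependence. The evidence is mixed, so test your mammary cells directly.

Start with glutamine and no glucose, take baselines, dose, and record for 25 minutes. Add 1 g/L glucose, then 4.5 g/L 2-deoxyglucose. Proceed only where glucose-driven acidification largely disappears while respiration and viability match time-matched vehicle wells. If that never happens, study casein using galactose substitution.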